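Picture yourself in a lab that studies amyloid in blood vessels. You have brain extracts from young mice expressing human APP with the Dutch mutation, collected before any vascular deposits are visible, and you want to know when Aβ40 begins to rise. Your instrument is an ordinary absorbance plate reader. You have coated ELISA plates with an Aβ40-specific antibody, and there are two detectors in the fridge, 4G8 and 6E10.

Nearly everyone reaches for 6E10, because the Dutch substitution falls where 4G8 binds. But an altered epitope may still bind well enough, and the map tells you nothing about background or truncated peptides that 6E10 misses. Either detector could win.

So split a pooled extract, run the same dilution series with both, and ask which stays quantifiable furthest down while remaining linear and recovering a spike. Then use Dutch peptide standards for absolute amounts, since your more sensitive detector may still read low. The mutation's position tells you to test, and the extract tells you what to use.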